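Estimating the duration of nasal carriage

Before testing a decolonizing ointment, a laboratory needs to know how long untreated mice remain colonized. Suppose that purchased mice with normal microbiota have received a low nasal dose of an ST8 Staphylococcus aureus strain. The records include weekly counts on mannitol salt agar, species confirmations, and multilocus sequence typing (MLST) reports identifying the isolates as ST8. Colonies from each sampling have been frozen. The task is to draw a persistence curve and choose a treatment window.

The usual approach plots the proportion of ST8-positive mice against time, but that curve may describe bacteria the animals arrived with. Commercial mice can carry resident ST8 S. aureus, indistinguishable from the inoculum at the seven MLST genes. Residents may also exclude the newcomer, making failed inoculation look like lasting carriage.

Establish strain identity before drawing the curve. Sequence the spa repeat region of the stock and several colonies per mouse at each time point. A different type indicates another strain. A match is supportive, but without baseline cultures it needs whole-genome comparison or a validated strain-specific marker. Plot the proportion of mice with confirmed inoculum, and estimate burden as total CFU multiplied by the matching fraction of colonies. Choose the window from these values.

For the ointment experiment, culture noses and feces from every shipment before dosing, save any isolates, exclude carrier cages, and house shams separately. Evidence for residents sharing the inoculum's sequence type comes from one facility, so local screening must establish how often this occurs.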